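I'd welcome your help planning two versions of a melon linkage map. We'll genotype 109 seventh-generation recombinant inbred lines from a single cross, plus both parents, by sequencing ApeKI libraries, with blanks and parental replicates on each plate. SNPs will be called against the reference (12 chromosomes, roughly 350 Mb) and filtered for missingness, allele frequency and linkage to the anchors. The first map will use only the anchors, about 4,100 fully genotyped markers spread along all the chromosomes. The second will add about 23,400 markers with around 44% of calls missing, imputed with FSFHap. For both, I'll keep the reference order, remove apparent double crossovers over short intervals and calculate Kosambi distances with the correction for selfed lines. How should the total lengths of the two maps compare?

The 44% missing calls stand out, because wrongly imputed alleles can create false crossovers, and small error rates accumulate over 23,400 markers. Here, though, imputation has an easy job. There are only two parental haplotypes, the lines are nearly homozygous, and each chromosome consists of a few long blocks. Your fully genotyped anchors fall roughly every 85 kb, so almost every missing call lies between markers from the same parent. An isolated mistake would appear as a short double crossover, which you remove. Uncertainty near a real breakpoint mostly shifts its position without adding another crossover.

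The two maps should therefore have about the same total length, with the second perhaps slightly longer from extra coverage at chromosome ends and a few surviving errors. Length reflects the recombination in your 109 lines, and the anchors, roughly a few tenths of a centimorgan apart on average, already capture nearly all of it. The extra markers will mainly join existing cosegregating bins and locate breakpoints more precisely.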